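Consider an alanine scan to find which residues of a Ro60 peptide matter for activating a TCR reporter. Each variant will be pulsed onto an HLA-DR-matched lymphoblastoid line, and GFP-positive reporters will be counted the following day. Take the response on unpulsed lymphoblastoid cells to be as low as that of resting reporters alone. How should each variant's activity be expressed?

Each reading combines background, B, with a peptide-driven increase. Subtraction recovers that increase provided B lies well below the reporter's ceiling. This condition can fail on unloaded monocyte-derived dendritic cells, which can strongly stimulate a Ro60 reporter through HLA-DR and make quieter presenters necessary.

These lymphoblastoid cells leave B low, however the receptor behaves on dendritic cells. With variant response V and parent peptide response P at the same nonsaturating dose, relative activity is (V − B)/(P − B). Score the scan with that ordinary formula.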